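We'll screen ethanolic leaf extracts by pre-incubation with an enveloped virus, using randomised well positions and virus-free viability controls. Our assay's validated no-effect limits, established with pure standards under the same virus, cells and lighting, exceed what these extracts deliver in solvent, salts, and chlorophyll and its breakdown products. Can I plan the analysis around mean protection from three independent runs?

Plate position often raises concern, but randomising keeps it from systematically favouring any extract. Ranking whole mixtures also invites a common, powerful trace compound to choose the winners. In leaves, pheophorbide A can provide all the apparent activity, even with dark incubation. Its effect varies between labs, so each should check it and, where it matters, rank by protection above the pure pigment's predicted contribution.

For it to distort a ranking, though, it must be active in that assay at the concentrations delivered. Your validation is that very check, and puts it below the no-effect limit, so you would be subtracting essentially zero.

Go ahead with the three-run means. Keep extracts giving over 80% protection, clearly above control noise, within a non-toxic, dose-dependent response, and favour those effective at the lowest dose.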